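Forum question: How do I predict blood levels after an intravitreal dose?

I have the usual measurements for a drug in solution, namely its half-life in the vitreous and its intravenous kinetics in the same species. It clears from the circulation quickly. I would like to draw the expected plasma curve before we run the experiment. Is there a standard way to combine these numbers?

Best answer: Those numbers leave arrival time open. Drug can linger between vitreous and blood, moving an expected 2-hour peak to 10–24 hours. Other drugs peak well inside one vitreal half-life, and labs disagree, so test yours.

Simulate vitreous → plasma alongside vitreous → transit → plasma, trying transit exit rates from one-third to three times the vitreal rate. Collect blood frequently from the first hour through three vitreal half-lives, then occasionally until six. Fit the transit rate to those samples, holding vitreal and intravenous rates fixed, and see which model follows the curve.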